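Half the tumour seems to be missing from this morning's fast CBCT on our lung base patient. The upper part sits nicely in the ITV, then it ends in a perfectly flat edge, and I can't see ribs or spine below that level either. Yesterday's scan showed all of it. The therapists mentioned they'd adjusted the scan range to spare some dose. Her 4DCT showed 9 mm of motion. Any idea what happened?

Almost certainly the shortened scan range cut off the lower tumour. A flat edge with the ribs and spine missing too marks the boundary of the imaged volume, and 9 mm of motion couldn't do that.

- Confirm it by comparing today's range or blade settings with yesterday's.
- Restore the range to cover the whole PTV plus about 2 cm, ideally including the diaphragm, and check that the shorter setting hasn't been saved for later fractions.
- If she hasn't been treated yet, rescan first, since the lower edge is unverified. If she has, review the match offline with her oncologist and log it locally. The well-placed upper part is reassuring.

To spare dose in future, try lower mAs while keeping the coverage.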